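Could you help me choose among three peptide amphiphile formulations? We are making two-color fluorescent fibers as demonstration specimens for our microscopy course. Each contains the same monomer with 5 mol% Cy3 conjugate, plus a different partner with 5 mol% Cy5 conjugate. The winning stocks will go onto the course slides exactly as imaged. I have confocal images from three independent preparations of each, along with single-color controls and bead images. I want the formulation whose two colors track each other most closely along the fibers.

The usual approach is to rank formulations by mean cross-correlation, and its weakness is that the dyes can influence the assembly being measured. That matters when labeled fibers stand in for unlabeled ones. In that case, you would image both dye assignments and rank by circular dichroism and hydrogen/deuterium exchange on dye-free samples.

Your slides, however, will carry the very material you imaged. Any effect of the dyes is part of the product, so your single assignment answers your question. Go ahead with the ordinary analysis.

1. Align the channels using the beads, subtract background and correct bleed-through with your single-color controls. Confirm that signal quality is comparable among formulations, because noise lowers correlation.

2. Select isolated fibers by the same rules throughout. Leave out crossings, bundles and saturated stretches, and set a minimum length before looking at scores.

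3. Trace each fiber with a fixed line width and extract its Cy3 profile, g, and its Cy5 profile, r.

4. Subtract each profile's own mean to obtain Δg and Δr. Calculate the zero-shift normalized cross-correlation as C = Σ(Δg·Δr)/√[Σ(Δg²)·Σ(Δr²)]. Values near one mean that the colors rise and fall together.

5. Plot the per-fiber distribution for each formulation. Look through the images for single-color fibers or long blocks, which your students would notice even if the average were good.

6. Calculate a mean for each preparation, and estimate uncertainty from the three preparation means. Fibers from one tube are not independent preparations.

7. Choose the formulation with the highest mean. If the leaders differ by no more than their preparation-to-preparation scatter, treat them as tied and take the one with fewer poorly correlated fibers.

Record the outcome as a property of these fluorescent formulations at this loading. You need no additional conjugates or label-free experiments to make this choice.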